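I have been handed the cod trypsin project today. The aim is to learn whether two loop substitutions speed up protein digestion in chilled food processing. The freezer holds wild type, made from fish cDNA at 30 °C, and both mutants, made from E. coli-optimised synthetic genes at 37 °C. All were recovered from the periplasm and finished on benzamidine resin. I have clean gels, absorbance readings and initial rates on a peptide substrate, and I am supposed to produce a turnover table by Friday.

Ordinarily I would divide Vmax by the A280 concentration and credit any change to the loop, but here the gene and growth temperature changed too. For a trypsin with several disulphides, those alone might move apparent kcat severalfold. I am tempted to trust the benzamidine step, yet a molecule can bind an inhibitor and still cut poorly.

So Friday's table will say "apparent", with a note that substitution and production conditions are confounded.

To get a real answer, I need to introduce both substitutions into the fish cDNA, leaving every other codon alone. I will try wild type at 30 and 37 °C, keep whichever gives more activity per milligram, and make all three proteins that way with identical host, induction and columns. Low yield just means more flasks. Separate preparations will tell me how large a difference is believable, and a burst titration will let me divide Vmax by working sites.

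Support for this worry is limited and comes from another protease. My two wild-type conditions will be a first check on whether it applies here.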